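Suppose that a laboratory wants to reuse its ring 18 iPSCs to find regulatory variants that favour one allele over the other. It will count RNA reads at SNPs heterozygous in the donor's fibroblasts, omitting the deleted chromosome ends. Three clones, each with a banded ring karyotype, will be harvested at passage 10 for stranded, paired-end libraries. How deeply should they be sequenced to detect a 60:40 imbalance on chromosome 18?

A depth calculation needs a null ratio, and the customary 50:50 presumes that both alleles remain equally abundant in the DNA. Here one of them travels on a ring. Such chromosomes can lose material during culture, probably when sister chromatid exchange yields forms that break in division, so an ancestor's genotype may no longer describe the population.

If a fraction f of cells has lost a segment from the ring, the ring allele's expected share is (1 − f)/(2 − f). Loss in a third of the cells gives 40%, exactly the effect being sought, with no regulatory difference at all. Deeper sequencing would only make the false finding more significant.

The null must therefore come from copy number measured in each clone at the passage sequenced. Donor data and banding cannot supply it, even when all metaphases contain a ring. Divide each harvest for DNA and RNA, and run a SNP copy-number array before ordering reads. Convert each segment's log2 ratio L to C = 2 × 2^L, calibrating against known regions. For a simple loss, f is about 2 − C. Discard segments that have lost heterozygosity, set gains aside, and adjust the null for partial losses. Calculate depth against 50:50 only where the matched DNA shows two copies and both alleles.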